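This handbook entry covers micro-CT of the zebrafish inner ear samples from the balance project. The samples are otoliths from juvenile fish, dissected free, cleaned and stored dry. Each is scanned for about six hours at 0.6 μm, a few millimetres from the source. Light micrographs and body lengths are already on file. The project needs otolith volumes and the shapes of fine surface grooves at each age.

Long scans near the source can blur and deform moist single-cell layers through radiant heating. Such tissue is set in cocoa butter, which scans as a smooth background despite being crystalline, and its tube is wrapped in reflective Mylar. These otoliths are dry mineral, with no membranes to collapse or tissue to dry out, so use the standard procedure.

1. Glue the otolith to a rigid pin and let the adhesive cure fully, because uncured glue can creep.
2. Centre it and check clearance through a full turn, because the source is close.
3. Warm up the source and let the mount equilibrate, so that most expansion finishes before acquisition.
4. Compare projections at one angle several minutes apart to confirm that the mount has settled.
5. Scan with reference projections and apply software drift correction. The otolith moves as one rigid body, which is the movement that realignment can correct.
6. Check for doubled edges, then segment by intensity, because mineral contrasts strongly with air and glue.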